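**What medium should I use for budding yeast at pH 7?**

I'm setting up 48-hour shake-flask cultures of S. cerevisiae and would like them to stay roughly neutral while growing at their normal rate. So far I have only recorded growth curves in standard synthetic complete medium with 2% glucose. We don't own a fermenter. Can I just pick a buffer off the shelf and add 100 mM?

**Best answer:** Change the nitrogen first. Ammonium acidifies the culture, and buffering against it is costly: at pH 7, even 35 mM citrate-phosphate causes a long lag. Going entirely to urea can slow growth badly and drives pH up. With 2.5 g/L ammonium sulfate plus 2.5 g/L urea, the shifts mostly offset each other and growth stays normal.

Start from nitrogen base without ammonium sulfate, add just 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, adjust the pH, and sterilize by filtration. Allow for a drop of up to half a unit. Strain coverage is thin, so check lag and pH in a trial flask.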